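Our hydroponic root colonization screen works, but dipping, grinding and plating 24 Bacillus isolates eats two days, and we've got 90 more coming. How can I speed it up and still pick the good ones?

I'd move to a rough first pass in 96-well format, then run your full assay on only the best 15 or so. Colonization differences worth chasing are usually severalfold, so the first round needn't be precise.

Grow isolates in a deep-well block, adjust to roughly the same starting OD, and inoculate three or four seedlings each in separate wells, keeping your current medium and timing. Rinse with two slow dips through plates of buffer, leaving attached clumps on. Photograph before and after, because clumping Bacillus can shed thick biofilm in the rinse and rank too low. Put the roots in racked tubes with 200 to 500 µL PBS and a couple of 3 mm beads, and beat the whole rack for one to two minutes at 25 to 30 Hz. Without a plate mill, use a sonicating bath and vortexing, though sticky strains may release less well.

Dilute with a multichannel and spot 5 to 10 µL of four tenfold dilutions on square plates. Dry the plates well, incubate at 25 to 30°C and count early, because Bacillus spreads. Photograph them, and run tilted drips for strains that still merge. Three batches of 30 should be manageable, each with a known good colonizer, a poor one and uninoculated seedlings. Rank against the good one to remove batch effects.

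If plating is still the bottleneck, put rinsed roots in broth in a plate reader and rank by time to a threshold OD. That's much less work, but it favors fast growers and pellicles disturb the readings, so give each isolate a short dilution series as its own standard. Pooling strains and sequencing is better if you care about competitive colonization, but 16S won't separate many close Bacillus relatives. I wouldn't preselect on biofilm in plastic wells, which predicts root colonization unreliably.

Before committing, try the shortcut on about eight of your original 24, spanning best to worst. If it recovers the winners, go ahead, and carry a few borderline isolates into the final round too, plus any that visibly shed a lot. If there are heavy shedders, also compare how well the finalists spread. Shake a colonized seedling beside a sterile one in fresh medium for 48 hours, then count the new root. Where the rankings disagree, give spread more weight unless firm attachment is what you want.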